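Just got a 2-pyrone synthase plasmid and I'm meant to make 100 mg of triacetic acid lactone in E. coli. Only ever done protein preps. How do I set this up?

Treat it like a protein prep where you keep the supernatant. The enzyme uses the cell's own acetyl-CoA and malonyl-CoA, and triacetic acid lactone (TAL) accumulates in the medium. I'd grow 2 L, since unoptimised titres can range from tens to hundreds of mg/L.

Assuming a T7 promoter, transform BL21(DE3). Inoculate four 500 mL portions of TB with antibiotic and 1 to 2% glycerol at 1:100 in 2 L baffled flasks. Grow at 37 °C to an OD600 of 0.6 to 0.8, add 0.1 to 0.5 mM IPTG, and shake at 20 to 25 °C for 48 to 72 hours. Check the supernatant daily by HPLC near 282 nm against commercial TAL, aiming for 200 mg total to cover losses.

Spin out the cells, acidify the supernatant to pH 2 with HCl, and extract three times with half a volume of ethyl acetate in a fume hood. Acidifying matters because TAL is ionised at neutral pH and stays in the water. Dry over sodium sulfate, evaporate, and recrystallise or run silica with ethyl acetate/hexanes containing 1% acetic acid. Confirm by NMR.

Try 50 mL first, alongside an empty vector control. If the titre is low, check soluble expression and induce cooler if needed. If expression is good, malonyl-CoA is probably limiting, and growing more litres is easier than engineering its supply.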